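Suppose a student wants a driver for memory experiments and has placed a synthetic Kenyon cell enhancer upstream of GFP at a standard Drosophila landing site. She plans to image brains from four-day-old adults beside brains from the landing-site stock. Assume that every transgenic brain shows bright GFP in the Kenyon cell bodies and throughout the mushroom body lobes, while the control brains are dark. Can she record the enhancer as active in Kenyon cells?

Yes. Reporter lines of this kind need extra care when they show no GFP, because such lines can also lack the Kenyon cell marker Dachshund. A blank image then cannot establish that normal target cells were there to express anything, and a marker stain is needed before the enhancer is called inactive.

Here, however, GFP fills the cell bodies and their characteristic lobes. The cells are visible, and there is no missing signal to explain. She should make her usual comparison with the dark control and record the enhancer as active in Kenyon cells at four days.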